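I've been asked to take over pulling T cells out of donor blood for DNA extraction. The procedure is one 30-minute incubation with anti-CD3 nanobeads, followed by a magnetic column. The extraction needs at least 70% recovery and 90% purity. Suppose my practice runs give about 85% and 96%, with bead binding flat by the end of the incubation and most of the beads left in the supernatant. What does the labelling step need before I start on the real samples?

If I hastily called these cells fully loaded, I could be wrong. With some nanobeads on antigen-rich cells, one incubation can stop at half the attainable load or less, even with beads to spare. That matters when someone wants capacity or the heaviest possible labelling, and then I would add beads in rounds until loading stopped rising. My job is to collect T cells, though, and recovery and purity would both clear the requirement. Extra rounds would cost beads and time, with no established benefit to separation. I'll keep the single incubation and process the samples.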